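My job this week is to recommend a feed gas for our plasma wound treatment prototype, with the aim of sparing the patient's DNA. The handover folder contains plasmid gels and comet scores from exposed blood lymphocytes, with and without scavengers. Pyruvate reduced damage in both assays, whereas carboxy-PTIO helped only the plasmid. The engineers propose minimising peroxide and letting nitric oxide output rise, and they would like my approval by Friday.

Their proposal assumes that carboxy-PTIO's failure clears nitric oxide. I cannot tell that from exposed cells alone. The reagent can itself leave lymphocytes with about 60% visually scored damage, which plasma then does not change. Any benefit would be hidden, and naked DNA would show no such toxicity. It appears harmless or even protective in certain other cells and assays, so I need to see what it does here.

Before choosing a gas, I will request unexposed lymphocytes with each scavenger, each solvent, buffer and a positive control, copying the original concentrations, embedding, timing and temperature.

If carboxy-PTIO matches buffer and then tracks vehicle through a nonsaturating exposure series, the lack of protection is real, though uptake and depletion still need checking. If it starts high, subtraction will not repair the data. We would need gentler conditions that still protect plasmid, or another scavenger.

For Friday, I will say that nitric oxide's contribution in cells is unresolved, and that these data do not justify letting its output rise.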